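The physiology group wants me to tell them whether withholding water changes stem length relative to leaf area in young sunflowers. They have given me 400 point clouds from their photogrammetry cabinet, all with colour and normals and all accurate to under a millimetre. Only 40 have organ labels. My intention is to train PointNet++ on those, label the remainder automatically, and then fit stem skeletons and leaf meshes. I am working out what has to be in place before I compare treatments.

The ratio depends on finding stems. Any stem mistaken for leaf can shorten my numerator and enlarge my denominator, and thinner droughted stems might suffer more, mimicking a treatment effect.

Forty labelled plants invite overfitting, and submillimetre jitter is unlikely to prevent it. Noise strong enough to erase organ outlines, about 4-11% of height, can improve stem labelling substantially, probably by shifting reliance onto colour and normals. That rests on slim evidence, so I will test it here.

After scaling to unit height and calculating normals, I will perturb only training coordinates, using independent, unclipped Gaussian draws renewed at every load. My candidate standard deviations are 0, 0.02, 0.04, 0.08 and 0.12, with more above if scores keep improving. However ugly the clouds become, I will choose from the plateau in seed-averaged validation stem F1 and make sure held-out loss stays down.

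On reserved plants from both treatments, I will then check F1 and compare ratios from predicted and manual labels. Skeletons and meshes will use the original coordinates in millimetres, so training noise cannot blur the measurements.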